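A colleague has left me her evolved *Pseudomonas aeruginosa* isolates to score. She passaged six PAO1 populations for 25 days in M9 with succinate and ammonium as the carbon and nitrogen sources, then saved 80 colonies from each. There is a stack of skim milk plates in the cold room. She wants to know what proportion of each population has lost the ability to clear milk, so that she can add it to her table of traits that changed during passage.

A rushed write-up might label these isolates cooperators and cheaters, which would claim more than her experiment can show. Does the count itself need anything extra?

The case I remember is evolution on casein. There, growth needs both the endoprotease LasB and a secreted aminopeptidase, and rpoS mutants keep their halos while exploiting other cells for the second enzyme. Finding them takes an additional plate with N-acetyl-L-glutamate as the only nitrogen source. But her populations grew on succinate and ammonium, which cells take up directly. No protein had to be digested, so an rpoS mutant could not have been cheating on proteolysis. She wants the frequency of lost clearing, and milk plates measure exactly that. I'll score them in the normal way.

1. I'll streak out the saved isolates so that all the inocula are fresh and of similar age.
2. I'll check that the plates are our standard quarter-strength LB with 4% skim milk, then patch the isolates far enough apart that their zones stay separate. Each plate gets the ancestor and a lasR mutant for comparison.
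3. I'll incubate at 37°C and read at 18 hours, recording clearing as normal, reduced or absent.
4. I'll repeat anything doubtful, especially patches that barely grew, since poor growth can resemble a loss of secretion.
5. For each population, I'll divide the number without clearing by the number successfully scored and attach a binomial confidence interval. Reduced clearing gets its own column.

She will get six separate proportions, one for each independently evolved population, under the heading "loss of milk clearing".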